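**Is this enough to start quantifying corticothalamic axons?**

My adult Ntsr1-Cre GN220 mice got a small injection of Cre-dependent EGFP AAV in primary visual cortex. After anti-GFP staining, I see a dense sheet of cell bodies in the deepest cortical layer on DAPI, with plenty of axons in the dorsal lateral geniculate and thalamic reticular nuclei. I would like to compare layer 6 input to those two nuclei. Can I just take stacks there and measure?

**Best answer:** Yes, that plan is sound.

A layer-selective line needs fresh characterization when you take it outside the areas where its pattern is known. Medial prefrontal cortex is the cautionary example for Ntsr1-Cre. Labs get mixed results there, with either a few layer 5a cells projecting heavily to the nucleus accumbens or mainly layer 6 cells projecting to thalamus. Anyone injecting there should confirm the founder line, counterstain the layers, and check both targets.

You injected primary visual cortex, where GN220 is well established as a layer 6 corticothalamic driver. Your cell bodies and axons are where they should be, so you have no reason to add an accumbens survey or change lines.

Check as usual that each injection stayed within the intended area. Then outline the two nuclei, collect stacks with matched settings, and divide traced axon length by imaged volume. Express geniculate density relative to reticular density within each mouse, which reduces the influence of injection size. You can describe the result as layer 6 corticothalamic input.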